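Can a step meant to help a sample quietly spoil it? Biologists soften tough nematodes with warm detergent and protease before purifying their RNA. They recover the usual amount, but it can be fragmented, probably by nucleases that have not yet been disabled. Any interval before a sample is stabilised gives it time to deteriorate, which brings me, dear student, to your plan.

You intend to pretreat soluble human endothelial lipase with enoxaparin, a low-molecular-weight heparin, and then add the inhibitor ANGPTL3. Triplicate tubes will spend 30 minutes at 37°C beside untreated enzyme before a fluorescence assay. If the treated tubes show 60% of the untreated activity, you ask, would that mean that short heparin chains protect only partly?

Your enzyme, like that RNA, sits warm and vulnerable in a mixture intended to help. Should enoxaparin hasten its ordinary decline, you would blame ANGPTL3 and underrate the protection. The worm biologist can skip the warm step, but you cannot, because ANGPTL3 inhibits poorly at lower temperatures.

Ordinary heparin at 1 U/ml blocks ANGPTL3 while trimming the lipase's half-life from some 25 minutes to 15, which alone would give nearly your supposed result. The reason is unknown, and for enoxaparin it is only a suspicion. Add tubes with enoxaparin alone and ANGPTL3 alone, and follow all four conditions at 0, 5, 10, 20 and 30 minutes. Claim partial protection only if ANGPTL3 still lowers activity against the time-matched enoxaparin control, and by a smaller fraction than it does without the drug.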